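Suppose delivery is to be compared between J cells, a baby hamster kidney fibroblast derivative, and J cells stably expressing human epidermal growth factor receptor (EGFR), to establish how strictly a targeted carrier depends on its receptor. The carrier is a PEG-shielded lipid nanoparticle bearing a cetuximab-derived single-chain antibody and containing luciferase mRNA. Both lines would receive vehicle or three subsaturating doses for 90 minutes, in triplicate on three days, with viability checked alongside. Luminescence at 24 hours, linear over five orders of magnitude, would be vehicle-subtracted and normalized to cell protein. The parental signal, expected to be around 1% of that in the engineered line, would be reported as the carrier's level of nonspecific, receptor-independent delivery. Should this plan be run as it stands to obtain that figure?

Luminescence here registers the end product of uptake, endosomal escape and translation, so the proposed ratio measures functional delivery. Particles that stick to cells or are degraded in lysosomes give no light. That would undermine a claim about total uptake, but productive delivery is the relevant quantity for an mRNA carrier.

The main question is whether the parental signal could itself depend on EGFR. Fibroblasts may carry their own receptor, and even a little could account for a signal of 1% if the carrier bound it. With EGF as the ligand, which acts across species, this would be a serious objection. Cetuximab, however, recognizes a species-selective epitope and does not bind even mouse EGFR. That settles little for hamster, though, because recognition turns on a few contact residues that can differ between rodents. A particle carrying many copies of the fragment could also hold on to a receptor that one copy binds poorly. If that route supplied just 0.5% of the engineered line's signal, half of the reported nonspecific figure would be receptor-dependent. Vehicle wells cannot separate the two routes, and both would rise with subsaturating doses.

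Argument establishes only that this is possible. It took an experiment on J cells to find that they can admit EGFR-targeted agents at a low level that cetuximab blocks, probably through hamster EGFR. The evidence is thin and concerns a different kind of carrier, so the share for these nanoparticles has to be measured.

The plan should not be run as it stands. I would add excess free cetuximab to parallel wells of both lines, starting an hour before the particles and keeping it present throughout. About 80 µg/mL is a starting concentration, raised until inhibition plateaus, with an isotype antibody to show that any inhibition is specific. A fall in the parental signal would mean that it includes targeted delivery. The signal remaining under blockade in each line is what I would report as its receptor-independent delivery.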